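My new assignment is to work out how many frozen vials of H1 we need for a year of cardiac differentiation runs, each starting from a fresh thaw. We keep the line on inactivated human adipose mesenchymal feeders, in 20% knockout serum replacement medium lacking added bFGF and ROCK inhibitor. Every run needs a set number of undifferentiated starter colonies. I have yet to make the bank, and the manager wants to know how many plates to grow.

The plate number depends on colonies per vial, so I must fix the freezing method first. If I budget around the customary scraped collagenase clumps, I'll build a needlessly low yield into the whole year. H1 kept our way gives more colonies when frozen as Accutase single cells. I mustn't pencil in bFGF as insurance either, because it cuts the number those cells form.

I'll confirm markers and karyotype, dissociate a few wells with Accutase by the supplier's method, and freeze one well per vial. Then I'll thaw known fractions onto our feeders and feed without bFGF for 12 days, counting undifferentiated, alkaline phosphatase-positive colonies before they run together. Unstained sister wells will supply the repeat quality checks.

Dividing the count by the fraction plated gives colonies per vial. Dividing each run's requirement by that yield, and rounding up, gives vials per run. I'll multiply by the number of runs, add reserves, and request one source well for every vial, all to be frozen as single cells and recovered without bFGF.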